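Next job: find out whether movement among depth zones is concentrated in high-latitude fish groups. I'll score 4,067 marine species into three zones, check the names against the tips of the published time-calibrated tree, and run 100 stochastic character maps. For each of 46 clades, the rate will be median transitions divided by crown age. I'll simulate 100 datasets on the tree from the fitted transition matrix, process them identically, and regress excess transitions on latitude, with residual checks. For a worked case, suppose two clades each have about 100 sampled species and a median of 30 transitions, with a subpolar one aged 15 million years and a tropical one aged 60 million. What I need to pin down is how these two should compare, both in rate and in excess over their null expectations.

I get 30/15, or 2 transitions per million years, for the subpolar clade and 30/60, or 0.5, for the tropical one. Stochastic mapping was built for discrete states changing along branches, so opportunity really means total branch length. Crown age stands in for that only when richness and tree shape are similar. Richness matches here, and simulating on the actual tree handles shape.

The method also trusts the dates. Could they create this contrast? A uniform error cancels, because the fitted rates rescale with it. Erasing the difference requires a fourfold relative error, whereas even shifting each age 25% towards the other leaves a 2.4-fold gap.

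For a rough illustration, I'll give the clades 375 and 1,500 million years of total branch length. A shared rate of 0.03 per lineage per million years predicts about 11 and 45 transitions, giving excesses of +19 and −15.

So the subpolar clade has four times the rate and, with broadly similar tree shapes, the larger excess, because its null count is about a quarter as large. The actual signs depend on the fitted matrix, but that ordering should hold.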